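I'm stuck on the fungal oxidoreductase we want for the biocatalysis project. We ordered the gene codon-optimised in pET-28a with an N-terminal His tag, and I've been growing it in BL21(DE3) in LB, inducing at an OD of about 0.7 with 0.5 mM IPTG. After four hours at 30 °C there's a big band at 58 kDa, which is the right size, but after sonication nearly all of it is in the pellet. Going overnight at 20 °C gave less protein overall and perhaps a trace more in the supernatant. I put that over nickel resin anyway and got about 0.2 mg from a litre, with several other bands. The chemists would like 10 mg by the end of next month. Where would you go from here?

First check whether the native enzyme is secreted, using SignalP and its closest characterised relatives. Many fungal oxidoreductases need disulphides and glycosylation, which induction tweaks won't supply. If it is, order a Pichia secretion construct now, with the alpha-factor leader replacing its signal peptide, and try the mature sequence in SHuffle meanwhile.

If it's intracellular, I'd try GroEL/ES coexpression from pGro7, which is compatible with your plasmid, while cloning a cleavable His-MBP fusion. Compare them in 10 ml TB cultures with 0.1 mM IPTG overnight at 16 °C. A missing cofactor can also prevent folding, so supply 0.5 mM aminolevulinic acid for a haem enzyme or 0.25 mM copper for a copper enzyme. For a flavoprotein, include its flavin during lysis.

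Choose by activity in cleared lysate against an empty-vector control, because soluble fusions can still be misfolded. Reaching 2 mg per litre makes this a five-litre job. Less resin and 20 mM imidazole during binding should reduce the extra bands.

If nothing is active in two weeks, screen dilution refolding from your plentiful inclusion bodies, with cofactor present, and order two or three homologues known to express in E. coli. Ask the chemists whether lysate or whole cells would do, since that could spare you purification altogether.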